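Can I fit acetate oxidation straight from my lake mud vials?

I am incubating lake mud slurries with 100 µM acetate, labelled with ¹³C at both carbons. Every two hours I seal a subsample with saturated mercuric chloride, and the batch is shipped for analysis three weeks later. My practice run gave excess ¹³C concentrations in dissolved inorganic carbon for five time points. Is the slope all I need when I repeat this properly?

Fitting the slope directly assumes the poison stopped metabolism, but even generous doses can leave cells turning leftover acetate into ¹³CO₂ while vials wait. Inflated early vials flatten your slope, and inflated late ones steepen it.

Split every withdrawal, including time zero, and immediately freeze one part unpoisoned. Measure its labelled acetate. The partner vial's excess ¹³C cannot legitimately exceed twice the drop in labelled acetate since zero. Reject and report vials above that ceiling by more than combined measurement error, then fit the rest. This catches large failures but can miss small ones.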